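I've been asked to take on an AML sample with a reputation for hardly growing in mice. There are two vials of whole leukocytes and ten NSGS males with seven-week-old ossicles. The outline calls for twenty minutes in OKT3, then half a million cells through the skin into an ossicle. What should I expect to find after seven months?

Nothing in this outline actually takes the unwanted cells out of the tube. I'd be coating them and trusting the animal to dispose of them. Disposal of that sort is probably efficient in the bloodstream and poorer in a tissue pocket, although that explanation is untested here.

So my needle could be placing live patient T cells in a refuge, beside a leukemia too feeble to crowd them out. I might get thin, hunched mice with graft-versus-host disease well before month seven, and spend both vials without learning whether the AML can grow. Reports from different labs conflict, so I'll have to find out whether it happens in our hands.

OKT3 is my only protection, so I'll use the tail vein. I wouldn't have guessed it, but AML reaches established ossicles about as well from there, even in unirradiated mice. I'll keep the cell dose and incubation, use 1 µg per million cells and skip any wash. I'll weigh the mice regularly and bleed them monthly, watching more closely if human CD3-positive cells reach 1%. Even if the blood shows no leukemia, I'll analyze every ossicle at the end.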